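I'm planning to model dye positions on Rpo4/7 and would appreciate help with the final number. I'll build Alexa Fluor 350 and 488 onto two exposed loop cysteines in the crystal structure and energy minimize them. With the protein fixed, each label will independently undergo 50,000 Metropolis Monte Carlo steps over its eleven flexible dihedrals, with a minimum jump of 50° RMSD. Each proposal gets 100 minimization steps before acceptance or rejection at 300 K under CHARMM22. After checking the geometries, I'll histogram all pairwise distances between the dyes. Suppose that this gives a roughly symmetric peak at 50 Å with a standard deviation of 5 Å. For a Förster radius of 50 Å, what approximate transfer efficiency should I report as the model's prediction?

My starting point is E = 1/[1 + (r/R₀)⁶], which gives 0.50 at 50 Å. I should average efficiency over the histogram, but the curve is nearly linear here: 45 Å gives 0.65 and 55 Å gives 0.36. The two sides almost cancel, leaving about 0.51.

Could 50,000 steps leave the distribution dependent on run length? Eleven dihedrals allow too many conformations to enumerate, but I only need the average position and spread of each dye. Large jumps followed by minimization help cross torsional barriers, and exposed loops offer few deep traps. The slope is about 0.03 in efficiency per ångström, so changing the answer by 0.1 would take a shift of over 3 Å. Trapping that severe seems unlikely here, and comparing the two halves of each run would be an easy check. The two dyes' sampling errors need not cancel, but both should be modest.

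I also wonder what differs between these modelled dyes and those underlying the Förster radius. That value assumes an orientation factor of 2/3 and a particular donor quantum yield, and attachment could change either. Nothing cancels such an error, but the sixth-root dependence softens it: a 20% change in their product moves R₀ by about 3% and efficiency by about 0.05. Long linkers on exposed loops make free rotation a reasonable approximation.

Finally, averaging efficiencies assumes that each separation persists through the donor's excited lifetime. If the dyes explored all separations much faster, I would average transfer rates instead and get roughly 0.55. That is a limiting case and only a small shift.

I would report a predicted efficiency of about 0.5, or 0.51 as the calculated histogram average, stating that it assumes a fixed protein, R₀ = 50 Å and isotropic dye orientations.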